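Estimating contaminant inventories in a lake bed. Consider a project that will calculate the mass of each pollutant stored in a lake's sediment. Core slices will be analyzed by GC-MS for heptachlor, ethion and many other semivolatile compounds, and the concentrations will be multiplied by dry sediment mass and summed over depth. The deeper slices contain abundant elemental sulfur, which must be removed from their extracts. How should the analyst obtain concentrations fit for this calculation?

An inventory inherits every loss in sample preparation. If cleanup removes half of a compound throughout the core, its calculated mass is halved too.

The obvious choice is tetrabutylammonium (TBA) sulfite, because EPA Method 3660B cautions that copper powder may affect some pesticides. Yet in clean solvent, coarse, activated and rinsed copper leaves roughly 80–90% of heptachlor, ethion, malathion and diazinon after refrigerated overnight contact. Whether the coarseness or simply the cold, clean conditions explain this is unknown. Both treatments typically recover about 85–90% of a semivolatile compound, but the poorest tenth lies below about 50% with TBA sulfite, against about 80% with copper. Either occasionally loses more than half of a compound.

Granules should therefore be tried first, with the complete procedure. Activate 10–40 mesh copper of at least 99.9% purity in concentrated hydrochloric acid. Wash it three times each with ultrapure water, methanol and dichloromethane. Add it to the extract in portions of about half a teaspoon until a new portion no longer discolors. Refrigerate overnight, and supply more if discoloration continues.

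The quoted recoveries describe isooctane standards at 1 ng/µL and cannot be assumed for core extracts or trace concentrations. Before processing the core, spike three aliquots of a sulfur-rich extract at working levels, then clean them alongside an unspiked aliquot and a blank. The blank matters because certain phthalates and adipates run high with both cleanups. Allow for matrix in the calibration, as an enhanced response can disguise loss. For each analyte, subtract the unspiked amount from the spiked amount and divide by the amount added. Verify that the sulfur peak at m/z 64 and 256 has vanished.

Build the inventory on copper-treated extracts if sulfur is gone and recoveries meet the project's needs. Failing that, test TBA sulfite on a fresh aliquot of the same extract and adopt the better treatment, judged on its poorest recoveries as well as its median.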